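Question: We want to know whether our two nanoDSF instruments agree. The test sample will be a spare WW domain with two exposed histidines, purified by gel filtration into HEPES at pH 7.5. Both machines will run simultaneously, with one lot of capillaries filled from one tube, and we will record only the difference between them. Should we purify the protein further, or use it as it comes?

Best answer: A purified stock can hold unlisted substances that stabilise the protein, which matters whenever its melting point is attributed to the protein alone. With histidines at this pH, adventitious zinc could raise the Tm, and anyone publishing the domain's stability should compare it with Chelex-treated material.

To mislead you, though, the metal would have to contribute differently to the two readings. Both instruments get the same solution in the same glass at the same time. Any extra stability appears in both and vanishes on subtraction.

Use the stock as it comes. Mix and spin the tube, load several capillaries per instrument, and set identical ramps and fitting options. Then judge the difference between the means against the scatter within each machine.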